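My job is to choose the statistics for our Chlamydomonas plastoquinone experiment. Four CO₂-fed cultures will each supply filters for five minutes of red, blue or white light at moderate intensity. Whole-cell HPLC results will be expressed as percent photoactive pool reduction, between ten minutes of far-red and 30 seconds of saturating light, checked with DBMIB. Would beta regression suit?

That model needs a true upper bound, and mine comes from an exposure far shorter than the treatments. A fast calibration counts what can respond immediately. Given minutes, a connected reserve may contribute as well.

Our extracts contain such a reserve, the stored plastoquinone. Squeezing the percentages inside the model's bounds would flatten the strongest responses, and could make different colors look alike.

In this alga the 30-second reference isn't a maximum, whatever DBMIB shows. It reduces roughly half the total, while five moderate minutes can reduce two-thirds, probably through exchange with storage.

I'll therefore model and report the reduced fraction of total plastoquinone, which really is bounded, using an aliquot treated with 5 mM NaBH₄ as the denominator. The normalized figure comes second, as an index free to pass 100%. I'll propagate both references' errors into it, since they lie only about 0.3 apart.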